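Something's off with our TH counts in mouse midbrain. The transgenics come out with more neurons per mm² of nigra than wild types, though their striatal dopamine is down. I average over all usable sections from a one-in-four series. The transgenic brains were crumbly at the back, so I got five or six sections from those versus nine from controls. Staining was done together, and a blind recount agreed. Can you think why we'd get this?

My best bet is that you're comparing different parts of the nigra. TH neuron density varies from front to back, so losing the sparser caudal levels would inflate the transgenic average. A blind recount would reproduce that bias.

Match sections by atlas landmarks and recalculate using only levels present in both groups. Plot count, outlined area and density separately against bregma level.

- If the difference disappears, it was sampling. Report the matched levels and limit your conclusion to those.
- If counts match but transgenic areas are smaller, suspect shrinkage or atrophy. Crumbliness suggests uneven fixation or freezing, so check whether the whole section is smaller too.
- If only the nigral outline is smaller, check how it was drawn. Tracing the TH signal tightens the boundary as dendrites are lost, so use anatomical landmarks and exclude the VTA consistently.

Low striatal dopamine is compatible with normal cell numbers, since terminals often fail first. Striatal TH and DAT staining would help test that.

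For a definitive answer, estimate total neurons through the whole nigra with the optical fractionator, adding Nissl to catch cells that have lost TH. That probably needs new brains. Process both genotypes together, postfix overnight in 4% PFA, and let them sink in 30% sucrose. Gelatin embedding helps hold fragile caudal sections together.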